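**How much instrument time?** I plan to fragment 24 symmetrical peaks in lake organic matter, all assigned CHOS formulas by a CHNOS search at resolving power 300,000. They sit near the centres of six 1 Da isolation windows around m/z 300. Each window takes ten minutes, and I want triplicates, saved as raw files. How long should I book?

**Best answer**

Your targets are picked by mass alone, and things that coincide on one scale get counted as one, just as stray antibody light chains hide in an antibody fragment's peak on a sizing column. Your CHOS peaks may well include ions containing P, Cl or F, which would matter if you were attributing their intensity to sulfur compounds.

To change a booking, though, those ions would have to need additional windows. Anything unresolved lies within about 1 mDa of its target, and your windows are a thousand times wider, so it gets fragmented in the same acquisition. Six windows, three times each, at ten minutes comes to three hours. Book that plus your normal setup time.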